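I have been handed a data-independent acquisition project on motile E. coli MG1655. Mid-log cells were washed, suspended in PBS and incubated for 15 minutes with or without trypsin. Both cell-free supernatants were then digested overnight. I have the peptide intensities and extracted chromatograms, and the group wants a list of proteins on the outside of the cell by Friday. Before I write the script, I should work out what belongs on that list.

Soluble exported proteins can turn up in the trypsin sample alone, even when the control has been digested overnight. Washed cells in buffer may yield very little of them, and protease can change what is released or recovered. My instinct was to let secretion cancel in the ratio, but that would put a protein like FlgM on my surface list. More complete acquisition cannot measure material that never reached the vial.

So I will annotate first, marking each protein as surface-anchored, secreted or cytoplasmic from its known biology. Only then will I compare intensities. Secreted proteins found only with trypsin go in their own table, headed "protease-dependent recovery". I will inspect their control chromatograms and write "not detected" where appropriate, without imputing a fold change or claiming that secretion was zero.

Next I will see whether they follow ribosomal proteins and elongation factor Tu across samples, which would suggest lysis. If they don't, they still aren't proven surface proteins. The evidence for this behaviour is limited and comes from Salmonella, so I will check FlgM in each of our replicates.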